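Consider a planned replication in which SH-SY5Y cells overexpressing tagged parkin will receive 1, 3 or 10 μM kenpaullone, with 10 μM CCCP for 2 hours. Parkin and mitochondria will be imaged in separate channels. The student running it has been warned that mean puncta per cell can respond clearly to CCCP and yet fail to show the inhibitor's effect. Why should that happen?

Begin with what segmentation produces. Each cell yields N puncta with areas a₁ through aₙ, a mean fluorescence P inside them, and a mean fluorescence C in the remaining cytoplasm.

Depolarization turns diffuse parkin into puncta, so N rises from near zero. In this line, though, even full recruitment can yield only one or two large objects. The likeliest account of the missed inhibition is that these objects become smaller and fainter but survive, leaving N almost unchanged. Greater noise in the counts is the runner-up explanation.

Size and brightness are the information that N discards, and two quantities recover them:

Total area = a₁ + … + aₙ

Relative intensity = P / C

Both detect partial inhibition by kenpaullone under these conditions. Both also depend on the large objects being segmented, so the size limit must retain them. When N is zero, area is zero and the ratio is undefined, which makes it necessary to report the fraction of such cells. Altered mitochondrial clustering could move either quantity, so the second channel needs inspecting too.

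The student should therefore judge the replication on total area and P / C.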